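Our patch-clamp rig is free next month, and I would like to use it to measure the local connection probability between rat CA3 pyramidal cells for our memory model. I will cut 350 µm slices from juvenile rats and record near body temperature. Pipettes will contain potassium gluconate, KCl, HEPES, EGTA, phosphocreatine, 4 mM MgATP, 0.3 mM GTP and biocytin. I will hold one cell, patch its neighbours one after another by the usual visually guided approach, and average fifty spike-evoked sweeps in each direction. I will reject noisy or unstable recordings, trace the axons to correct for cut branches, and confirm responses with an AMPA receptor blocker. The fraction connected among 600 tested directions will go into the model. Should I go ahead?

Cut axons would make connected cells look unconnected, but your tracing addresses that about as well as a slice allows. Sampling is also tolerable. A true probability of 1% would give about six connections, with roughly twofold uncertainty, while 10% would give sixty and a much tighter estimate. Averaging fifty sweeps reduces noise sevenfold, so small responses should emerge, provided the synapses are releasing normally.

That condition makes me look at how you reach each neighbour. The usual approach uses positive pressure, which blows internal solution into the tissue containing the synapses you are about to test. The potassium will depolarise nearby cells, but it should clear quickly after sealing. ATP is more troublesome, because extracellular enzymes rapidly convert it to adenosine, which suppresses glutamate release at CA3 recurrent synapses through presynaptic A1 receptors. Even diluted a hundredfold, your 4 mM leaves 40 µM, and adenosine acts at around a micromolar. Every new neighbour brings another dose.

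Diffusion and uptake will remove it, so the effect may fade before you record, but I cannot tell how completely release recovers after repeated exposures. If a weak synapse is still suppressed, you would see a quiet, stable recording with no response. It would pass your quality checks, its axon would look intact, and the AMPA blocker would only verify the connections you had already found. Testing more pairs would simply make an underestimate more precise.

I would therefore go ahead with a modified approach. I am confident that the exposure occurs, though much less sure how many connections it could hide. Fill the pipette tips with ATP-free internal solution and use minimal pressure. Then, before collecting the 600 directions, monitor a few connected pairs or evoked recurrent responses while approaching with another pipette, with and without the A1 antagonist DPCPX. That will show whether suppression remains and how long you must wait before counting a silent pair as unconnected.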